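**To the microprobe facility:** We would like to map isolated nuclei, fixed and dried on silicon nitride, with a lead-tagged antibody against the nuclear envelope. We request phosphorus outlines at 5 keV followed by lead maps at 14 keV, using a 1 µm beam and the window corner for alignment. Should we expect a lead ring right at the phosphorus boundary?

**Reply:** Your overlay relies on each object keeping its size through two exposures. Soft material can deform under a beam, leaving the first image out of date before the second begins.

Whole fixed, dried cells can shrink at 5 keV, perhaps owing to dose. If nuclei do too, your ring would fall inside the boundary and suggest binding within the nucleus, even with the window corner aligned. We only suspect this for nuclei, and laboratories differ even over whole cells.

We suggest booking 14 keV first and 5 keV last, with the minimum dwell for a clear outline. Please photograph the nuclei beforehand and include spares. We can check by mapping one spare twice at 5 keV and rephotographing it. If its edge moves by more than about 1 µm, we will lower the dose or use your photographs as outlines.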